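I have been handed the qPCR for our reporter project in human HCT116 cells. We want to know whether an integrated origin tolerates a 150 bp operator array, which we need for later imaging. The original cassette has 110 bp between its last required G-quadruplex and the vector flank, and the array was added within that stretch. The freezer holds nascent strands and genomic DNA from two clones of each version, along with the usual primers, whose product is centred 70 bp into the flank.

The array sits between the quadruplex and the amplicon, so it pushes my measuring point from 180 bp out to 330 bp. I am tempted to think that long nascent strands cover both points equally, but their abundance still peaks near the start site. I could lose around half the signal and blame a harmless array.

I need both readings at one distance. The array version has 260 bp before the flank, so the usual primers give 330 bp. For the original, I will order an insert-specific pair centred 330 − 110 = 220 bp into the flank. I will calibrate each pair on that line's genomic DNA and normalise to a strong endogenous origin, allowing for copy number.

Evidence for the size of this effect is slim, and I cannot assume that it carries over to human cells, so I won't simply double the array's value. I will run both pairs on every clone, add a second matched distance and plot the profiles. If the array has moved or spread initiation, no single ratio will describe it.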